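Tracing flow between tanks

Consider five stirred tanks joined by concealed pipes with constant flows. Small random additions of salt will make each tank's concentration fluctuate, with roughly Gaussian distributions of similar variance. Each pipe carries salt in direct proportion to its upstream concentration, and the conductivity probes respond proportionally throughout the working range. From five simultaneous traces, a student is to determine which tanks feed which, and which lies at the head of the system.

Use partial directed coherence (PDC) for the connections and the directed transfer function (DTF) for the source.

These measures need caution when coupling may be nonlinear. In a simulated five-channel system, a driver with two quadratic outputs makes both report many nonexistent links, which is a reason to run partial mutual information on mixed embedding. That effect varies between laboratories, so anyone facing such coupling should check it on simulations resembling their data.

Here, however, transport and measurement are proportional to concentration. The coupling is therefore linear, and the channels are roughly Gaussian and comparable in variance. The extra computation is unnecessary.

Fit one multivariate autoregressive model to the five traces, with enough lags to cover transit through the pipes. Calculate PDC and DTF, repeat on 100 phase-shuffled surrogates, and retain values significant at p < 0.05. Very low-frequency links can escape detection. DTF includes indirect routes by design, so its arrows need not represent single pipes. Draw the plumbing from PDC and identify the head tank from DTF.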